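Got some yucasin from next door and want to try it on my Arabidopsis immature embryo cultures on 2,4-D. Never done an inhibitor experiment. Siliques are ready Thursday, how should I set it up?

I'd give the embryos one day on your usual 2,4-D medium without yucasin, then move them to the same medium with 0, 25, 50, 100 or 150 µM. Plating straight onto yucasin can kill them all, and a day's delay still starts treatment well before new embryo identity appears. Yucasin inhibits the YUCCA auxin synthesis enzymes, so expect fewer embryos from about 50 µM even with 2,4-D present.

1. Ask next door whether it's yucasin or the analogue yucasin DF, and how it was stored. Make a 150 mM stock in DMSO and freeze aliquots at −20 °C in the dark.
2. Pour plates on Wednesday, adding inhibitor once the autoclaved medium cools to about 50 °C. Bring every dose, including zero, to 0.1% DMSO, and include plates without solvent for the first day and as a control.
3. On Thursday, dissect bent-cotyledon embryos onto inhibitor-free plates. On Friday, transfer them all, controls included, aiming for three plates of ten per treatment. Spread each silique's embryos across treatments so stage differences don't mimic an effect.
4. Culture as usual, moving everything to fresh plates weekly in case the inhibitor loses activity.
5. Photograph weekly, and at about three weeks score survival, percentage forming embryos and embryos per explant. Treat each plate as a replicate, and repeat on two more dissection days.

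If embryos are scarce, just use 0, 50 and 100 µM. Callus without embryos suggests an effect on embryogenesis, whereas white explants that never grow suggest toxicity. Once you have a working dose, check specificity with an IAA rescue or a second inhibitor such as L-kynurenine.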